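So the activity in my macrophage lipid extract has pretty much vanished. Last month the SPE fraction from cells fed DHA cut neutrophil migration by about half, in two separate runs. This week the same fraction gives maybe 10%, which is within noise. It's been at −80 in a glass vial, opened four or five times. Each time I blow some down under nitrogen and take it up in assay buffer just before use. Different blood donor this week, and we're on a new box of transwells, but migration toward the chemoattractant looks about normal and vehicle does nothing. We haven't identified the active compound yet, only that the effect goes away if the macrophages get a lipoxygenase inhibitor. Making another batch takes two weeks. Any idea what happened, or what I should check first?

My best bet is that the active compound has oxidised or isomerised with repeated warming and opening, as DHA lipoxygenase products readily do. Next is the donor, since normal migration doesn't guarantee sensitivity to your inhibitor. Your controls make the transwells unlikely.

Test the usual dose and three and ten times that on both donors' cells, with matched vehicle. Full activity with only the original donor points to donor variation, while weak activity with both suggests loss. If you have an earlier UV or LC-MS trace, compare that first. Poor redissolution is also possible, so take it up in ethanol before adding buffer (0.1% final).

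Start another batch now, and store it in methanol under argon as single-use aliquots in amber glass at −80 °C. Keep a few in dry acetonitrile instead and compare activity, on the off chance that your compound is an allylic epoxide that survives extraction, which methanol could slowly open.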